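Skimming, I'd have concluded that semaglutide can't protect the injured newborn mouse brain, because exendin-4 does so at a dose where it doesn't. But at that dose semaglutide also causes prolonged low blood sugar, which probably masks its benefit. Less drug, given with glucose, does protect.

My vaccine reading has a similar twist. Injected into mouse muscle, one protein vaccine barely stirs the rare B cells that an mRNA vaccine recruits, possibly because the protein loses its structure. Into the abdomen, the same dose works. The biology is unrelated, but each time the thing held constant for fairness suits one entrant better.

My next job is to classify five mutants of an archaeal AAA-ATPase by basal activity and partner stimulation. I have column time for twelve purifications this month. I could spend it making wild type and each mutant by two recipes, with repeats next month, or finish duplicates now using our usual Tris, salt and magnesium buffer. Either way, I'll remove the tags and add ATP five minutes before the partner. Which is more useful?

Duplicates would test six proteins at a single setting, and any that dislike it would be underrated twice. Where those experiments fix dose or route, I'd be fixing a purification with no nucleotide. I might label a mutant unresponsive when it only tolerates that badly.

There is a precedent in one hexameric ATPase, where including ADP can bring back stimulation or reveal excess basal activity, by an undetermined mechanism. A short ATP incubation doesn't cancel the effect, so I can't rely on adjusting the assay. For my archaeal enzyme this is just a suspicion, and the first option tests it.

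I'll split all six pellets before lysis. The recipes will differ only in having no added nucleotide or 1 mM ADP in every buffer. I'll record yields, use a dye assay for concentration and level the ADP across reactions. Each mutant gets compared with its own condition's wild type, and none gets called inactive or silent on one recipe alone.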